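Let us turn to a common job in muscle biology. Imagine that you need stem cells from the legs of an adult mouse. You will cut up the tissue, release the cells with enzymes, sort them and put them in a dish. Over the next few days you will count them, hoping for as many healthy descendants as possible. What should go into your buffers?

Two drugs should, because taking muscle apart activates p38 and JNK in its stem cells. Use the inhibitors SB202190 at 10 µM and SP600125 at 2.5 µM while you digest, stain and sort, and a tenth as much when you harvest and wash. Plain buffers cost you yield, survival and expansion, along with engraftment in injured, immunodeficient mice depleted of muscle stem cells. Would any inhibitors of those kinases do? Perhaps not, since some benefit may come through other targets. So use this particular pair, starting at dissection.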